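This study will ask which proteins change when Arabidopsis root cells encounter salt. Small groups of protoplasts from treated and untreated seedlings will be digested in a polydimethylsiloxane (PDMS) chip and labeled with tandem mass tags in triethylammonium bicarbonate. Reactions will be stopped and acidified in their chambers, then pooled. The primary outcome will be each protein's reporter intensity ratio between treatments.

Ratios will come from samples quenched with Tris. Conventional hydroxylamine quenching followed by formic acid can discolor PDMS and generate bubbles, which could displace sample and distort the comparison. Tris avoids this without a buffer change.

Each reaction will receive one third of its volume of 200 mM Tris (pH 8), an hour of shaking, and then an equal volume of 10% formic acid. Because the incompatibility has no established concentration threshold, we will photograph blank chambers before and after acidification and proceed only if they remain clear.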